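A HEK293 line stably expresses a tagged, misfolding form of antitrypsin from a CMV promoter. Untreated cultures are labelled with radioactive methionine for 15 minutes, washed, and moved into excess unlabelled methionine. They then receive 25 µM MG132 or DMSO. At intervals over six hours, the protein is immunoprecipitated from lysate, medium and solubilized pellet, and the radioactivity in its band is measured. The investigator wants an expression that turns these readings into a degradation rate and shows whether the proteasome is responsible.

Fit the loss of labelled protein and compare the two treatments directly, with no correction for mRNA. The reason follows from how the signal arises.

Total cellular protein obeys dP/dx = t × m − (d + s)P, where x is time, m is mRNA abundance, and t, d and s are the rate constants for translation, degradation and secretion. At steady state, P = t × m / (d + s). An ordinary blot therefore depends on m, and long, high-dose MG132 treatment can lower m even under CMV control, sometimes enough to weaken the band.

In this experiment, however, labelling ends before the drug is added. Anything translated afterwards is essentially unlabelled, so later changes in transcript do not feed into the signal. The synthesis term disappears, and labelled cellular protein L obeys dL/dx = −(d + s)L.

For first-order loss, L(x) = L(0) × exp(−kx), where k = d + s. Labelled protein in the medium, M, grows at the rate sL. If it is stable there and starts at zero, M(x) = (s/k) × [L(0) − L(x)].

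The analysis then proceeds as usual.

1. Subtract background and express each reading per whole culture. Add lysate and pellet to obtain L, so that aggregation is not counted as destruction.
2. Plot ln[L(x)/L(0)] against time for each treatment. Check that it is roughly straight, and take the negative slope as k.
3. Plot M against L(0) − L(x). The slope, f, is the share of departing protein that was secreted.
4. Calculate d = k × (1 − f) for each independent replicate, and compare MG132 with DMSO.
5. Confirm that the cells stayed viable, and repeat with epoxomicin.

A smaller d with both inhibitors supports proteasomal degradation, and the difference from DMSO estimates the inhibitor-sensitive rate.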